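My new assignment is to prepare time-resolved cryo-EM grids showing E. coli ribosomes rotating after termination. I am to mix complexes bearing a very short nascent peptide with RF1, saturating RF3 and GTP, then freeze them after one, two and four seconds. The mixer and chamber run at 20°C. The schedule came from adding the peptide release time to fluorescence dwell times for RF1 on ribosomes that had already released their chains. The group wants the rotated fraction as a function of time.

What catches my eye is that the schedule comes from ribosomes that had terminated earlier, while mine still carry their peptide. Mine must get through a slow activation before they can turn, and RF1 rebinding bypasses that wait. Release accounts for only half a second, and saturating RF3 is no remedy. At 20°C I should assume a mean near 30 s, around ten times what was budgeted.

Treating this as one slow step, the fraction that has reached rotation is about 1 − exp(−t/30 s). By four seconds, that is only about an eighth. I will keep one early grid and add 15, 30, 60 and 120 s. RF1 leaves about a second after rotation, so rotated particles still holding it will always be scarce.

I also need a thermometer at the mixer, because at 30°C the whole wait shrinks to roughly a second. These estimates come from short peptides and one stop codon, so I will first time our own intact complexes by FRET. Nobody knows what activation is physically, and I should not promise a distinct structure for it.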